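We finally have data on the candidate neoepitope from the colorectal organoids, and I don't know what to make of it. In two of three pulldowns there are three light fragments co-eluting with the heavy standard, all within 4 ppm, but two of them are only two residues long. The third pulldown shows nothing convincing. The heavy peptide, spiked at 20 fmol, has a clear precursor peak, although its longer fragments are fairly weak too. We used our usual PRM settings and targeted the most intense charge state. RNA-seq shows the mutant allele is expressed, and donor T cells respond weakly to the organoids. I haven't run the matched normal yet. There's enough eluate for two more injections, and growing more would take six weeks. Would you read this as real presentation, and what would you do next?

I'd call it promising but unproven. Two-residue fragments are shared by many peptides, even at 4 ppm, so you have only one informative ion. The RNA and weak T cell response don't establish that this peptide is presented.

Hold the eluate and optimise on the standard. Its weak long fragments suggest too much collision energy or an unhelpful charge state. If the charge you targeted exceeds the peptide's count of Arg, Lys and His, the spare proton makes it break easily, and its best NCE may be in the mid-teens. Test each charge at NCE 4 to 42 in steps of two, choosing on the absolute intensity of the fifth strongest fragment of three or more residues, even if precursor remains. Then dilute it into a spare HLA eluate, trying 60,000 to 120,000 resolution with matching fill times.

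Also run 20 fmol of heavy alone with the optimised method. Just 0.1% light contamination would give 20 amol that co-elutes and fragments perfectly. Compare its light-to-heavy ratio with your pulldowns, and check whether the negative one simply had poorer recovery.

After a clean blank, use one injection, with less heavy if it isn't already spiked. I'd want five or six co-eluting fragments in the standard's ratios, some spanning the mutation, well above the heavy-only background. Keep the last injection to confirm, and run the matched normal identically.

Start expanding organoids now, since a positive needs replication and a negative won't exclude presentation. Meanwhile, test the T cells against mutant and wild-type peptide, and against organoids with HLA blocking.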